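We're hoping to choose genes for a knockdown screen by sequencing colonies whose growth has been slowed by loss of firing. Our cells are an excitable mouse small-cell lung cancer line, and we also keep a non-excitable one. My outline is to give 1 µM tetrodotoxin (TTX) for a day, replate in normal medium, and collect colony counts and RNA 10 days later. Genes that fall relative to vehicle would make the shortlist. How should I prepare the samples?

Harvest the RNA from cells that are still in TTX. Under your outline, they would have been free of this reversible blocker for 10 days. That treatment can increase colony formation in such cells, whereas continued block reduces it, so your shortlist could describe recovery from the drug and send the screen after the wrong genes.

Seed matched plates of both lines for counting and for RNA, with independent replicates. On the following day, add 1 µM TTX or vehicle, and include it at every feed for 10 days. Lyse the RNA plates directly, keeping TTX in any rinse of the treated wells.

Before paying for sequencing, check that the counting plates show suppression in the excitable line alone. If neither line responds, verify firing and its block first. Any washout samples should be analysed as their own treatment.

Shortlist the genes that fall under sustained TTX only in the excitable line, and let the knockdowns test which of them matter for growth.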